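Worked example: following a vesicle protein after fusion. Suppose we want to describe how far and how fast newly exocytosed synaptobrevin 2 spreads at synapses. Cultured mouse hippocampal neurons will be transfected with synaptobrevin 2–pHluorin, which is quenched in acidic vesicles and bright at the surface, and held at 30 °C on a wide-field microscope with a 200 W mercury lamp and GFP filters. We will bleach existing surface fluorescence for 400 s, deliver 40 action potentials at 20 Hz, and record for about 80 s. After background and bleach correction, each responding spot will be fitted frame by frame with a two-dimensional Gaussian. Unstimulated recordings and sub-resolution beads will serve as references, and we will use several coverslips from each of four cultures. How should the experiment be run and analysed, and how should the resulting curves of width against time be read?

Photodamage from 400 s of illumination deserves consideration. However, quenched vesicular pHluorin absorbs little blue light, so the protein to be followed is largely spared, and filtered lamp light is relatively mild. Damage sufficient to distort spreading is unlikely if terminals retain their shape, respond briskly and recover normally. A shorter bleach on some coverslips provides a simple check.

Retrieval also shapes the signal, because reacidified molecules go dark. Uniform dimming leaves Gaussian width unchanged, so this matters mainly in late, faint frames.

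The experiment can therefore proceed as planned. Stimulation should follow bleaching promptly, with imaging at roughly 5–10 frames per second and glutamate receptors blocked to prevent recurrent activity. Isolated, focused spots should be fitted with amplitude, centre, width and offset free, and fits near the noise floor discarded. The variance, σ², is plotted against time, with beads defining the optical contribution. After the 2 s train, the initial slope estimates 2D, where D is the apparent diffusion coefficient; for squared full width at half maximum, it is about 11D. The expected rise shows dispersal, and a plateau gives the extent of confinement. Any later narrowing suggests reclustering or preferential retrieval of peripheral molecules.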